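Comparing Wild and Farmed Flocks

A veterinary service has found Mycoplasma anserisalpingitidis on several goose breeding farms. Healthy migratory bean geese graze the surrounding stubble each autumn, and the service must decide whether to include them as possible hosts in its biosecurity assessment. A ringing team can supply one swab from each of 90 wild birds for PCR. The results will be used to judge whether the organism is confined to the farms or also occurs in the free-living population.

Collect the wild birds' samples from the cloaca. This organism is associated with the cloaca and reproductive tract, and carriage there is not restricted to farmed or sick geese. Throat swabbing, familiar from chicken medicine, can miss the great majority of carriers. It could make a commonly colonised population look almost clear and wrongly remove it from the assessment.

Rotate a sterile synthetic swab gently against the cloacal wall, 1–2 cm inside the vent. Chill it in PCR-compatible preservative and freeze it the same day at −20 °C or colder. Screen by genus-specific 16S PCR with an internal control for inhibition. Follow with species-specific assays, giving priority to M. anserisalpingitidis, and verify a selection by sequencing part of rpoB. Unidentified positives warrant 16S sequencing. Express carriage as positive birds divided by birds tested.

The site preference rests on sparse evidence, largely from dead birds. Where permitted, check it by sampling both sites in a subset. Positive results justify listing wild geese as possible hosts, but do not demonstrate transmission to or from farms.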